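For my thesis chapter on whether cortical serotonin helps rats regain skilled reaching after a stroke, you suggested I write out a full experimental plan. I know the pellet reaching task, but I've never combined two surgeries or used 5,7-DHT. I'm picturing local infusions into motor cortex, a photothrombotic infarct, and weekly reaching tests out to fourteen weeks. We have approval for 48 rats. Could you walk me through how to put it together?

Build the plan around how long depletion lasts, because serotonin axons can regrow after local 5,7-DHT. Prefrontal serotonin can recover partly or fully by about three months, but the timing in injured motor cortex is uncertain. I'd use twelve rats for a pilot, giving both surgeries and taking four each at two, six and fourteen weeks after stroke. Compare serotonin transporter staining around the infarct with the opposite cortex as a rough guide. Either surgery could alter that side too, so add vehicle-infused stroke rats if you can amend your numbers. The pilot also tests whether rats tolerate the combination.

That leaves 36 for toxin or vehicle crossed with stroke or sham, with twelve per stroke group and six per sham group. Check power against your own reaching data.

Train to plateau, then infuse opposite the preferred paw, covering the cortex that will survive around the infarct. Start with about 2 µg free base in 0.5 µl of fresh saline with 0.1% ascorbate at three or four sites. Give every rat desipramine (15 to 25 mg/kg i.p.) 30 minutes beforehand to protect noradrenergic fibers. Allow two weeks, retest reaching, then induce the stroke. Score blind at day three and weekly, and finish by measuring fiber density and infarct volume, since depletion could alter the injury itself. Normal fiber density that late could reflect regrowth, so keep those rats and verify the procedure from the early pilot brains.

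If the pilot shows early regrowth, shorten follow-up or frame the chapter around serotonin during early recovery. For depletion throughout, intraventricular infusion lasts longer but sacrifices cortical specificity.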